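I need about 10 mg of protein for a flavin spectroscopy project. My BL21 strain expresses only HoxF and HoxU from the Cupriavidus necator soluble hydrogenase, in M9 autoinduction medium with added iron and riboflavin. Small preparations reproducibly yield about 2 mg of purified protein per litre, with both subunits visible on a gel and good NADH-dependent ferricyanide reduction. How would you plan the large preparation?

You can scale up what already works. The extra concern with this enzyme arises when BL21 must build its [NiFe] site. The host takes up nickel poorly, and experience with dosing is mixed, so anyone making the complete hydrogenase should test 1 to at least 100 µM for themselves. Your construct contains only HoxF and HoxU, the module that carries flavin and iron–sulfur clusters. The nickel site belongs to HoxH, so your protein has none to fill, and a nickel series is unnecessary.

Dividing 10 mg by 2 mg per litre gives five litres, so grow six or seven to cover losses. Keep the iron, riboflavin, temperature and harvest time unchanged. Use the same ratio of medium to flask volume so that aeration stays similar.

Purify as before, increasing the resin in proportion to the lysate. Check both subunits on a gel, record the absorbance spectrum, and measure ferricyanide reduction against a blank without enzyme. If the specific activity agrees with your earlier preparations, pool the material and proceed to spectroscopy.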